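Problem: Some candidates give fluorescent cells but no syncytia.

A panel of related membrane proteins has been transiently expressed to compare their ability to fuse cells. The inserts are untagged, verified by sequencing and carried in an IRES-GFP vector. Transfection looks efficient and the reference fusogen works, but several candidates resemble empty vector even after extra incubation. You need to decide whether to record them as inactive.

Every negative here comes from a transcript that also carries IRES-GFP. That arrangement can leave a functional but weak fusogen below detection. Reduced expression of the upstream protein is one possible explanation, although the mechanism is unproven and the evidence is qualitative. GFP indicates that the transcript is present, and a potent reference may fuse cells despite the cassette, so neither validates the negatives.

To resolve this, transfer the candidates into a shared backbone in which each untagged reading frame is the only one on its message. Do this before attaching an epitope for troubleshooting, as even a short tag can disrupt a marginal protein.

Assay the two formats together in a readily transfected line such as 293T or Cos7. Include empty vector and the reference, and reserve parallel wells for a GFP plasmid. Fix at 18 and 48 hours, then stain nuclei and F-actin.

Record reproducible fusion from the simpler plasmid as activity with construct-dependent detection. If only the reference fuses, record no detectable fusion under these conditions and check protein production and surface delivery.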